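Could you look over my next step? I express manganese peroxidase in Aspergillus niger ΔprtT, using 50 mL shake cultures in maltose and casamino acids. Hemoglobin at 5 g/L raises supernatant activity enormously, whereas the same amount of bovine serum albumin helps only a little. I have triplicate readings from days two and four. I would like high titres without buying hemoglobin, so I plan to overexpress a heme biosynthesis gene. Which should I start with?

The usual reasoning credits heme with whatever albumin fails to reproduce, but albumin is a poor stand-in for other proteins. Heme-free soy or milk can match hemoglobin, even without prtT.

Before cloning, compare 5 g/L soy protein and 7.5 g/L skim milk, both from autoclaved stocks, with filtered hemoglobin at matching protein doses, fresh hemin and no supplement. Assay daily for four days. If either matches hemoglobin's gain, added heme is unnecessary. Prioritize heme genes only if hemin helps, alone or with protein. Findings vary between laboratories, so let your flasks decide.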